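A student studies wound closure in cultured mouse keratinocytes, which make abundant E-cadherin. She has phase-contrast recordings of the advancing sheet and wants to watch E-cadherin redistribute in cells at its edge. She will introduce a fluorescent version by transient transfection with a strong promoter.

**What should she express?** She should delete repeats EC2–EC4 and substitute the fluorophore for the tail, sparing the charged residues beside the membrane. The product should accompany native E-cadherin by lateral pairing.

**Why not keep more of the protein?** Excess intact cadherin can stop movement. A non-adhesive version retaining its tail resembles a dominant negative, probably competing for catenins.

**How will she know it works?** Evidence comes only from zebrafish neurons, so she must show that her brightest keratinocytes move normally and that the reporter colocalizes and co-immunoprecipitates with tagged full-length E-cadherin.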